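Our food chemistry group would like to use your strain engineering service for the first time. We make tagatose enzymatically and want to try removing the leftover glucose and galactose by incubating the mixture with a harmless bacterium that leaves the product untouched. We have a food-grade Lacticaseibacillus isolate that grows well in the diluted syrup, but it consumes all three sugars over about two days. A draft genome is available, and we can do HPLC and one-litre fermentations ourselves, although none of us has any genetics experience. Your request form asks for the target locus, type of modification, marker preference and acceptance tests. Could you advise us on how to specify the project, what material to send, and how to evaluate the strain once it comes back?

Request a strain that cannot use tagatose but still consumes glucose and galactose. For the locus, write "tagatose transporter, probably a phosphotransferase system, plus the first tagatose-specific enzyme, probably a tagatose-1-phosphate kinase, both to be identified from the genome and confirmed experimentally." These transporters can overlap in specificity, so another might keep feeding the enzyme if it remains. Removing only the enzyme could trap some product as a sugar phosphate and inhibit the cells. Whether either happens in your isolate needs testing, but one deletion can cover both targets if they are adjacent.

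Choose an in-frame deletion with no remaining marker or foreign DNA. Ask us to preserve the general transport genes ptsH and ptsI and the lac tagatose-6-phosphate pathway, which despite its name helps metabolize galactose. Make transformability and target identification the first milestone, since isolates vary and a second transporter may need removing.

Send a fresh MRS agar streak, a glycerol stock on dry ice, the genome with raw reads, your growth conditions and HPLC time courses, about 500 ml of syrup and a few grams of pure tagatose.

For acceptance, ask for genome sequencing and a check that tagatose neither supports nor inhibits growth, then compare mutant, parent and uninoculated syrup in triplicate. Reasonable targets are 95% tagatose retention and 98% removal of the other sugars. Continue for 72 hours after those run out, when residual tagatose use would show, and retest after about 50 generations. Hold the pH near 6 to prevent stalling.

Before commissioning, try a galactose-fermenting baker's yeast, which generally leaves tagatose alone and makes ethanol, easier to remove than lactate. That could spare you the project, as well as the food regulatory review an engineered strain may need.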